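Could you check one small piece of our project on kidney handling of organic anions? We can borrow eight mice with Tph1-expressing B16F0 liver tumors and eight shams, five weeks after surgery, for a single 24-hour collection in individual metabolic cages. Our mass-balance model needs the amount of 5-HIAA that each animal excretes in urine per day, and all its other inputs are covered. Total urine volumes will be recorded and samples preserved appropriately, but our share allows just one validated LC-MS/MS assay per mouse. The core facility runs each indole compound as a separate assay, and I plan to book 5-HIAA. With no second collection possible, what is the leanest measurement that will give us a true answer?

The tumor is the first thing to question, because Tph1 supplies serotonin, and not all of that becomes urinary 5-HIAA. Some is stored in platelets, and some leaves unchanged, conjugated or as other metabolites. That would be a real objection if you were estimating total serotonin production. Your model asks for the 5-HIAA excreted, however, and no other indole can supply that number. Hydrolyzing conjugates would likewise add chemical species that the kidney handles separately.

B16F0 is also a melanoma, so it may release melanin precursors, themselves indoles, into the urine. These could trouble a colorimetric test, but the principal ones differ in mass from 5-HIAA, and a validated LC-MS/MS method also discriminates by retention and fragmentation. Chow may contribute some 5-HIAA through its own indoles, but whatever reaches the urine has truly been excreted and belongs in your figure.

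Five weeks of liver tumor growth may alter muscle mass, drinking and renal function. That would undermine a creatinine ratio or a bare concentration, whereas a timed total depends on neither creatinine output nor dilution. The cages impose stress, but both groups share it, and you are measuring excretion under those conditions.

The collection hardware can retain a little urine and allow evaporation. Evaporation raises concentration as it lowers volume, so the product is unchanged. Retention is an ordinary limit of metabolic cages that no different assay would fix. Degradation is covered by your preservation, and pooling would only discard the individual values you need.

Book 5-HIAA as planned, with one assay on an aliquot of each mouse's mixed 24-hour urine, and multiply the concentration by that animal's total volume. I am confident that this is the leanest measurement of the daily excretion your model requires.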